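An endpoint chosen for prompt responders makes tardy ones look incapable. That links both of today's readings. Stimulated horse blood takes nearly an hour to reach peak oxidant output, against a reported quarter of an hour or so in several other mammals. The reason is unknown, but borrowing their recording time shortchanges the horse.

And E. coli mutants resistant to sulfonamides need about a week to show up near the drug, though two days suffices for most antibiotics. They grow normally without it, so their everyday behaviour gives no warning.

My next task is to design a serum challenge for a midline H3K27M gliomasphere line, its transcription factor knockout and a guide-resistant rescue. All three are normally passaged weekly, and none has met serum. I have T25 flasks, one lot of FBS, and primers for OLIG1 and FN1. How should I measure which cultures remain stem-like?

My default would be a passage or two, but that's a timetable from unstressed cells. Serum is my sulfonamide, and returning control spheres are my late colonies. Stopping at a fortnight would cut the response short, as with the horse, leaving three flattened, dying cultures and little apparent role for the gene.

Instead I'll seed a million cells per flask in 10% FBS and carry on without passaging, changing half the medium twice weekly and returning floaters. The main readout will be floating spheres at weeks four to five, ten random fields per flask, in three independent experiments. Waiting won't solve everything, because adherent controls can silence the factor and resemble knockouts. I'll therefore run OLIG1 and FN1 on spheres and attached cells separately at week ten.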